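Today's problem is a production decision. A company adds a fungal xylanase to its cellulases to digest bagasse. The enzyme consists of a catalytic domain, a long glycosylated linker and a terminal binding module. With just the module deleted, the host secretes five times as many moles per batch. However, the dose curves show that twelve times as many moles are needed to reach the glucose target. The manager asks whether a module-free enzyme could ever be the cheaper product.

You may want to divide twelve by five and say no. But look at what they tested. That protein still trails its glycosylated linker, which can make it severalfold less effective on biomass than the catalytic domain alone. They may have priced the wrong molecule, and normal stability or activity on isolated xylan would never warn them.

So have them make a third protein in the same host. They should find the domain's last helix in a model and stop a few residues later, ahead of the linker. Trimming closer risks losing stability, so they should measure all three melting temperatures and work well below the lowest.

Next, they titrate each protein by moles, over at least a hundredfold range, into fixed cellulases at the plant's solids loading. They interpolate the doses that reach the target. At equal batch costs, the bare domain wins if its dose divided by the full-length dose is smaller than its own measured production advantage.

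Laboratories disagree about linkers, and some linkers may even help. Check yours by comparing the two truncations before anyone sets a budget.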